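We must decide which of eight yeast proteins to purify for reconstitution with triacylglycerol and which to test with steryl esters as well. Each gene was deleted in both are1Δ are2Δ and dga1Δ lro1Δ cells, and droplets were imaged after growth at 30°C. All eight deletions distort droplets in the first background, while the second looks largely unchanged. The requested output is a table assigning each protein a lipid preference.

Assignments will wait until the dga1Δ lro1Δ panel has been regrown at 37°C for 24 hours. Its meager droplets at 30°C mask even much of the seipin phenotype, so a general assembly factor could be mislabeled as triacylglycerol-specific. Warmer cultures hold more steryl ester and more droplets.

We will require viable stationary cultures, increased parental droplet numbers and a distinctly abnormal sei1Δ control. Deletions that then alter the size distribution will send their proteins into both reconstitutions. The remainder will be labeled triacylglycerol-selective only provisionally, since warming may not expose every defect.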